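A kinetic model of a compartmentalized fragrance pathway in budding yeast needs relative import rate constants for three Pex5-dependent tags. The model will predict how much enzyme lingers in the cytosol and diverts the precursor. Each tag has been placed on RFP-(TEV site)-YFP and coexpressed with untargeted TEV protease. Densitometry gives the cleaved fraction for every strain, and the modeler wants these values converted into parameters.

Begin with a newly made reporter. It reaches a peroxisome uncut with probability f = k_import/(k_import + k_cut). If import ended all cutting, the cleaved fraction would be c = 1 − f.

Peroxisomes, however, accept folded complexes, so bound protease probably travels along. If a fraction q of reporters imported intact is cut afterwards, then c = 1 − f + qf. As q approaches one, c loses its dependence on f, and tenfold differences can vanish. With q unknown, densitometry cannot supply the parameters.

RFP's destination is independent of q, since RFP enters only while attached to the tag. Take confocal images at matched reporter expression and a common protease level that leaves both RFP pools measurable. Using YFP masks, obtain B, the background-corrected ratio of peroxisomal to cytosolic mean RFP brightness.

Amount is brightness times volume, so f = Bv/(Bv + 1 − v), where v, the peroxisomal volume fraction, is about 0.0085. Give the model k_import/k_cut = f/(1 − f) for each tag.

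These estimates are approximate, so vary v in the model. Protease entry remains an inference, which you can probe by checking whether f from imaging clearly exceeds 1 − c.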